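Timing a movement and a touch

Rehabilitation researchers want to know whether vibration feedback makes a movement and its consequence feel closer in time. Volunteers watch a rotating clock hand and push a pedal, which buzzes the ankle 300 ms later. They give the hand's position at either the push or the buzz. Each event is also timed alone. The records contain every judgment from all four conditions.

Calling an inward shift from baseline perceptual would be premature. Reporting the wrong event on 5% of trials moves each mean about 15 ms here, roughly the error rate times the delay.

Keep all judgments, timed from the push. Build normal densities for push and buzz from each volunteer's baseline means and variances, adding 300 ms for the buzz. Fit (1 − p) × requested-event density + p × other-event density to that volunteer's trials. Before interpreting the shift, compare AIC against a null (p = 0) and causal-inference models, which integrate signals according to their probability of being causally linked.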